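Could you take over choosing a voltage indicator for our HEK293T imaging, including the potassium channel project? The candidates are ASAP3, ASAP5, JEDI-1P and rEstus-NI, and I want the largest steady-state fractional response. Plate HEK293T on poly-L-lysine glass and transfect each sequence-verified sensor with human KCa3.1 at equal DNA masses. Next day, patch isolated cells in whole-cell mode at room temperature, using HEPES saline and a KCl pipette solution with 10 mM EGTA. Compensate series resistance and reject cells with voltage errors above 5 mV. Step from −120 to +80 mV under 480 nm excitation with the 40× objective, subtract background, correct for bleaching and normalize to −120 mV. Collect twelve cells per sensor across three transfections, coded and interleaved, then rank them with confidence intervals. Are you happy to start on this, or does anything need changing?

Let's start with what the pipette solution does to the channel. KCa3.1 opens when calcium binds its calmodulin, so 10 mM EGTA without added calcium will keep it largely shut. That would spoil a channel recording, but here the amplifier sets the voltage and we are measuring light. A closed channel helps us, because a large potassium current at +80 mV would produce a voltage error across the series resistance. The 5 mV cutoff covers whatever conductance remains.

Before we break in, KCa3.1 could shift the resting potential or compete with the sensor for expression. Clamping removes the first difference, and a fractional measurement largely cancels the second. Sensor trapped inside the cell would still dilute the response, but trafficking alongside this channel is part of the performance we want to compare. The KCl also raises internal chloride, which quenches some fluorescent proteins. That is chiefly a weakness of yellow variants, so it seems unlikely to reorder these green sensors at normal pH.

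The blue light can drive reversible dimming as well as bleaching, and 480 nm will not excite all four equally. However, excitation efficiency mostly divides out, drift is corrected, and any remaining light dependence belongs to their behaviour under our imaging conditions. Room temperature slows the sensors, which matters little when we read the plateau. Poly-L-lysine contacts the bottom membrane, but any surface charge effect should be small against a 200 mV sweep.

Normalization could mislead us if some sensors started dim and brightened, since a small denominator inflates the response. These four all dim with depolarization, so −120 mV puts each near its bright end and gives us a comparable reference.

I'm happy to start as planned. I am fairly confident that the risk of a misleading ranking is low for steady-state fractional response over this voltage range, and the confidence intervals will show whether the leaders can be separated.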